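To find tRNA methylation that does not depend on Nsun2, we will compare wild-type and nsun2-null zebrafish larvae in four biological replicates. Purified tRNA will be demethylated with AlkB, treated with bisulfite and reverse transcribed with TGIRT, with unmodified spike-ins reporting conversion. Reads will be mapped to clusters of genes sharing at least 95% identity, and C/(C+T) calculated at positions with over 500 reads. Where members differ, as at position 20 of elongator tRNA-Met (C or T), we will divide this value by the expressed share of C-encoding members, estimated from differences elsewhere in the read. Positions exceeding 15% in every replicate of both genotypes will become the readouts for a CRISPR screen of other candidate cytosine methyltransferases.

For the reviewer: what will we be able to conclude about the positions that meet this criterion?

A C in these reads means only that TGIRT inserted G opposite whatever survived the chemistry. Several things besides 5-methylcytosine can cause that, and most would be equally present in both genotypes.

General failure of conversion should show in the spike-ins, although they may not reproduce stubborn folding in native tRNA. Sampling noise is unlikely to carry a position over the threshold in all eight libraries at this depth. AlkB should remove much of the 3-methylcytosine, which also resists bisulfite, but unmodified spike-ins cannot show that removal was complete. That matters because C20 of elongator tRNA-Met is a plausible site for this modification.

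The larger concern is the correction, which assumes that T-encoding members always read as T. Uridine at position 20 is commonly converted to dihydrouridine or carries a bulky aminocarboxypropyl group, and AlkB removes neither. The alkaline step that completes bisulfite conversion can also open the dihydrouridine ring. TGIRT, chosen because it reads through difficult bases, tends to misincorporate as it does so. Some C calls could therefore come from molecules that never had a cytosine there.

Dividing by the C-encoding share then credits those calls to the wrong genes and magnifies them. If that share were 10%, and just 2% of the remaining molecules were misread as C, the corrected value would be 18% with no methylation at all. This would recur in every replicate and survive loss of Nsun2, so the criterion would favour it. A screen for cytosine methyltransferases could then be chasing a uridine modification.

I am confident that passing positions can be described only as reproducible C signals that persist in the mutant. Some will probably be real, particularly at expected Dnmt2 and Nsun6 targets, but mixed C/T positions are doubtful. Before the screen, I would ask the authors to use the distinguishing bases elsewhere in each read to score C-encoding and T-encoding molecules separately, dropping sites where conversion makes this impossible. The surviving candidates should then be confirmed as 5-methylcytosine by mass spectrometry of fragments from the isolated tRNA.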